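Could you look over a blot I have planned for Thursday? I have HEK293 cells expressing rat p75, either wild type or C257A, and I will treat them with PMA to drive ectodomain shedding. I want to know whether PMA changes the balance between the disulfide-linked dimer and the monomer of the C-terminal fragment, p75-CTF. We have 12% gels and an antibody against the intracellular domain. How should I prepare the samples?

The choice that matters most is the sample buffer. Use 1% β-mercaptoethanol, about 140 mM, in every lane you compare. Leaving out reductant seems safest for a disulfide, but p75-CTF can then smear and lose monomer signal, probably through aggregation, which could exaggerate the dimer's share. The transmembrane Cys257 link survives 1%, whereas the usual 5% risks breaking it.

1. Lyse cold with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides but may not prevent smearing.
2. Try one lysate at 0%, 1% and 5%, separated by empty lanes because reductant diffuses. The 1% figure comes from a single laboratory, so check it. Go lower if the dimer vanishes and slightly higher if smear remains.
3. Match heating and time in buffer across tubes.
4. Look for monomer at 25–30 kDa and dimer near 50 kDa. The dimer should collapse on full reduction and be missing from C257A.

Report the PMA effect as a relative change in band ratio, and state the reductant concentration.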